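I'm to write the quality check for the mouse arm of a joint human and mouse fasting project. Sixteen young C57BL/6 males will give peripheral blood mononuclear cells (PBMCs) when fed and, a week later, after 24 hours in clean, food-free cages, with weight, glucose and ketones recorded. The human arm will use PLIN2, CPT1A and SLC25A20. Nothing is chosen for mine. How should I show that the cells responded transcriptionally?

Crumbs in the bedding would be the standard worry, but the clean cages and metabolic measurements cover that.

The subtler issue is having two species in one project, which invites a single test for both. Matching genes by name doesn't match their behaviour. Where regulation differs, an identical test passes one species and fails the other, even though both have reacted.

If I copied the human arm's PPARα targets, mine is the arm that could appear to fail. Mouse PBMCs at 24 hours can lose Plin2 expression while Cpt1a and Slc25a20 show no clear gain. I can't explain that, and the cause hasn't been identified, but it could make us repeat sixteen good fasts.

So I'll specify repression of the SREBP-1 pathway, with Srebf1, Insig1 and Scd1 all expected to decline. Because other groups' results are mixed, I'll run both panels on the first few mice before fixing the criterion, and confirm that the fed signals are strong enough to show a decline. Both bleeds will be two hours after lights-on, so that the baseline follows a night's feeding.

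For each gene I'll take ΔΔCt as fasted minus fed ΔCt, and look for 2^(−ΔΔCt) below one across the cohort. Together with lower glucose, β-hydroxybutyrate near 1 mM and weight down roughly 13%, that will count as a pass. Flat Cpt1a or reduced Plin2 won't overturn it.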